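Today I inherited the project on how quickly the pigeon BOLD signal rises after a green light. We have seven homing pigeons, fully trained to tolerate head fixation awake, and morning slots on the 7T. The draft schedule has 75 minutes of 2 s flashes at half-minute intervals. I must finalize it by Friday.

Passive viewing is the default, but birds this habituated will nap, probably shrinking my average. I will seek approval for overnight water withholding and offer a 0.2 ml sip for 1 s within each flash, unconditionally, restoring water afterward. Rigid fixation makes motion from drinking negligible. Reward will engage other regions, so I will log the jaw and take my curve from the visual entopallium, labeling it light plus water. Only practical experience supports the benefit, so I will check on camera that their eyes stay open.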